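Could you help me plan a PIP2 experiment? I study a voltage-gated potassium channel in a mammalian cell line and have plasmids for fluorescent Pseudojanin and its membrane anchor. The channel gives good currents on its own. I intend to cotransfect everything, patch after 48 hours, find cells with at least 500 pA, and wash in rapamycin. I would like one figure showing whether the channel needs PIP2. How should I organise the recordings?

Build the figure around current density before rapamycin, and drop the 500 pA threshold. Pseudojanin (PJ) is always catalytically active and probably reaches the membrane from the cytosol. With its anchor, it can almost eliminate a sensitive current such as KCNQ1/KCNE1 before recruitment. Your threshold would discard the most affected cells, and a within-cell ratio could then make the channel look insensitive.

The effect depends on the channel, and findings differ among labs, so establish its size in your system.

1. Express the channel with nothing else, with dead PJ and anchor, with PJ and anchor, and with PJ alone. To distinguish PIP2 from PI4P, add the 5-phosphatase-only and 4-phosphatase-only versions, each with anchor.
2. Pick cells by fluorescence and judge recordings by seal and access quality. Aim for 10–25 per group.
3. Record every group two minutes after break-in, with no rapamycin.
4. Convert end-of-pulse and peak tail currents to pA/pF. At each voltage, calculate **basal inhibition = 1 − (mean test density / mean dead-control density)**. Make this your first panel.
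5. Compare dead PJ and PJ alone with channel-only cells to assess construct burden and unanchored activity. Compare PJ with and without anchor to estimate what the anchor adds.
6. If starting densities agree, apply rapamycin and compare after/before ratios with dead controls at matching times. If density is already reduced, report that and label the drug response as applying to the remaining current.
7. If too little remains, consider a voltage-sensitive phosphatase. Lower or shorter PJ expression may help, but repeat the baseline comparison.
8. Follow up any loss by measuring surface and total channel protein, with an export blocker as a positive control. This distinguishes silent channels from absent ones.

A PIP2 reporter cannot replace step 4, because Tubby can remain at the membrane while current is already suppressed.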